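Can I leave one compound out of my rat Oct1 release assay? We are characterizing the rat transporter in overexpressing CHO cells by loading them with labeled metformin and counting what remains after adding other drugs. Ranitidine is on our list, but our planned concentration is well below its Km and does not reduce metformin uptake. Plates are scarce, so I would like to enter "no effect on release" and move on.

Keep it in. Uptake inhibition and Km do not tell you what happens at the transporter's inner face. A substrate can accumulate and may obstruct export despite low outside occupancy. With OCT1, retention can roughly double within two minutes, although evidence is narrow and your rat pair could show stimulation or nothing.

Load metformin for an hour, wash twice, and add buffer with or without ranitidine. Count cells immediately, at 30 seconds, and at 2, 5 and 10 minutes, including vector controls. Write "no effect" only if treated-to-buffer ratios stay near one.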